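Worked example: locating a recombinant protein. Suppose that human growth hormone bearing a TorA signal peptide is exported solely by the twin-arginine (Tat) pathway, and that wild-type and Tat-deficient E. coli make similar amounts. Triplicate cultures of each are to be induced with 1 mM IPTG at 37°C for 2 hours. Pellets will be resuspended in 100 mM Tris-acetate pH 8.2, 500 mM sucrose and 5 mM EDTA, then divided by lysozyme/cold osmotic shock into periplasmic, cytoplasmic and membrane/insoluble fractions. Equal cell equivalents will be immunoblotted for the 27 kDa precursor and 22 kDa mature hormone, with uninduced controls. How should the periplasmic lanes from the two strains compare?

Tat carries the folded precursor across the inner membrane, and signal peptidase then removes the TorA peptide, converting 27 kDa protein to 22 kDa. Without Tat, the precursor stays in the cytoplasmic or membrane/insoluble fractions, where some may be degraded. Since expression is similar and equal cell equivalents are loaded, the periplasmic comparison reflects export. Cell breakage could release a little cytoplasmic protein, but sucrose protects the spheroplasts, so this should contribute at most a faint band. Uninduced controls should be essentially blank.

The wild-type periplasmic lanes should therefore show a clear 22 kDa mature hormone band in all three replicates, while the Tat-deficient lanes should show little or none.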